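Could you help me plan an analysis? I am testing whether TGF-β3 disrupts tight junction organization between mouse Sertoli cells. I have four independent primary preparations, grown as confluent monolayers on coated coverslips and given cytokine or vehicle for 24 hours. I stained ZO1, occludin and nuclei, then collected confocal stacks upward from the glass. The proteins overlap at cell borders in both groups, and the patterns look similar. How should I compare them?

You can use your existing images for an ordinary border analysis. Similar staining would be weak evidence if it came from testis cross-sections, where the junctional mesh is cut edge-on and breaks can go unseen. Your cells lie flat on coverslips, so you already see the network face-on and can follow each border along its length.

1. Have someone conceal the treatment labels, and select fields by a fixed rule using the nuclear channel.
2. Confirm that each stack includes the full height of the junctions. A border that leaves the imaged volume can look broken.
3. Make maximum-intensity projections through the junctional planes, using identical display settings for both groups. Check doubtful gaps in the individual slices.
4. Ask the person holding the code to verify that vehicle cultures have connected outlines. If they do not, resolve the culture or staining problem first.
5. Set an intensity threshold and a minimum gap length before scoring, and apply them to both conditions. Exclude cells cut off by the image edge.
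6. Trace the borders and divide stained border length by total border length, separately for ZO1 and occludin. Also record the fraction of cells that are completely outlined.
7. Count nuclei per unit area, because cell detachment can create gaps without a direct effect on junctions.
8. Average the fields within each preparation and condition. Plot the four paired differences and report their mean with a confidence interval.

These scores are descriptive, and their sensitivity to slight defects is uncertain, so have a second reader score a subset to check agreement. If the outlines are continuous in both groups, you can report that gross junction organization was maintained in these cultures at this dose and time. Should you also want to assess sealing, measure electrical resistance or tracer flux across cells grown on permeable inserts.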